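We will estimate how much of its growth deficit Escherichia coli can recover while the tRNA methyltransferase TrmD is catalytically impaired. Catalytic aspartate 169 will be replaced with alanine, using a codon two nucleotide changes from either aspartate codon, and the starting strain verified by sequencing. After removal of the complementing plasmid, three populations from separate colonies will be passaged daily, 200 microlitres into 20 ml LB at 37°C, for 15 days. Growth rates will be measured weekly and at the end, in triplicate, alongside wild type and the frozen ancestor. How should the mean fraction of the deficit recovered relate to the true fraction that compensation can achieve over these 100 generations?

The obvious reading is that the mean fraction recovered, calculated as (evolved rate minus ancestral rate) divided by (wild-type rate minus ancestral rate), estimates what compensation can achieve. That requires TrmD to stay impaired, and the codon appears to ensure this, since two specific changes are very unlikely to arise together.

However, the enzyme need not return to aspartate. The alanine codons two changes from both aspartate codons are GCA and GCG, and a single C-to-A change turns them into GAA and GAG, which encode glutamate. Glutamate restores the carboxylate and could well restore enough methylation to improve growth substantially. It also leaves aspartate only one further change away.

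This route is within reach. Each passage produces roughly ten billion cells, and a particular substitution occurs roughly once per ten to a hundred billion divisions, so glutamate mutants can be expected to arise during the 15 passages. Some will be lost at transfer, but against a severely impaired ancestor, a survivor growing twice as fast could take over within about a week. Compensating mutations elsewhere may get there first, but even one repaired population would be a third of our sample. If compensation recovered 40% and one population reached 90% through repair, the mean would be 57%. Growth curves cannot distinguish these routes, and sequencing the starting strain says nothing about later changes.

The mean is therefore liable to overestimate compensation and cannot be taken at face value. We will sequence trmD in each population at every growth measurement, check tRNA m1G37 in endpoint clones, and calculate compensation only from lineages that retain Ala169 and remain deficient in methylation. Repaired lineages will be reported separately, and additional populations will be started to allow for their exclusion.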